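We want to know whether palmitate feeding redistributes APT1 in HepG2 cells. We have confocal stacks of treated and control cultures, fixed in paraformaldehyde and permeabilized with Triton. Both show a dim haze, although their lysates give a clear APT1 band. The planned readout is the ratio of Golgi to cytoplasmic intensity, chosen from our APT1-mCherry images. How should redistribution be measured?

Measured intensity is background plus antibody bound to accessible epitopes. If APT1's epitope is masked, your ratio compares background with background. Exposure must therefore precede measurement: replace Triton with 30 minutes in 5% SDS, 10 mM Tris, 1 mM EDTA, pH 9.0, followed by 5 minutes at 95°C. Cool, wash thoroughly, block and stain.

The revealed signal should be mainly mitochondrial, whereas Golgi enrichment probably reflects mCherry tagging. It follows that you should compare intensity within TOM20 outlines. Findings vary between laboratories, so first confirm that knockdown removes the signal.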